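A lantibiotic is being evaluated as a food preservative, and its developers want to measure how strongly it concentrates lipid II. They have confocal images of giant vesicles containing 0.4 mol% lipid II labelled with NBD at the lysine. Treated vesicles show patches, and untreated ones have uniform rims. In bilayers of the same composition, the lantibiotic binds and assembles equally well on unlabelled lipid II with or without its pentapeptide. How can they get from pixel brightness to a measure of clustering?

Removing the pentapeptide changes neither binding nor assembly in membranes, and that settles the choice of probe. A lysine dye can mask clustering when a ligand relies on the stem, in which case the label belongs at the tail's distal end. This ligand does not rely on it, so the existing images can be analysed normally.

Start with how a pixel gets its signal. Its intensity is I = B + kc, where B is background, c is the local probe density, and k combines dye brightness and detection efficiency. If labelled and native molecules are recruited alike, c reports where lipid II goes.

Subtracting background leaves kc. Dividing a patch's signal by that of the neighbouring rim then cancels k, giving the enrichment E = (I_patch − B)/(I_rim − B).

Calculate E in unsaturated equatorial images, and apply the same procedure to untreated vesicles to see how far it ordinarily strays from one. Values clearly above that range indicate clustering. Treat them as approximate, because NBD brightness varies with environment and crowding. Enrichment alone does not reveal how the preservative kills.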